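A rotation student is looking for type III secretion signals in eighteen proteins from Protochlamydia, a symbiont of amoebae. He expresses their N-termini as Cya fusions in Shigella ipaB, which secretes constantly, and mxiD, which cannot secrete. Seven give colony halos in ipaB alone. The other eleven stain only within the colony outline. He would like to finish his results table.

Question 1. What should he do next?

Answer. He should retest all eleven in broth, because colonies can lack halos even when their fusion is secretable. He should harvest both strains in exponential phase, concentrate supernatants about 25-fold relative to pellets, and probe both fractions for Cya.

Question 2. If two fusions gave equally faint supernatant bands, would they deserve the same call?

Answer. They might not, because the exported share is what matters. This is (S/c)/(S/c + P), using unsaturated supernatant and pellet intensities S and P, and their lanes' ratio of culture equivalents, c. A faint band could represent much of a scarce fusion but a negligible part of an abundant one. The former indicates a signal if mxiD releases none, while the latter is scored "no signal". Lacking a validated cutoff, he should run known secreted and retained fusions for comparison.

Question 3. When must he withhold a verdict?

Answer. He must withhold it if the fusion is undetectable, mxiD releases it, cAMP receptor protein escapes the pellet (lysis), or IpaD is missing from that transformant's ipaB supernatant (failed secretion).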